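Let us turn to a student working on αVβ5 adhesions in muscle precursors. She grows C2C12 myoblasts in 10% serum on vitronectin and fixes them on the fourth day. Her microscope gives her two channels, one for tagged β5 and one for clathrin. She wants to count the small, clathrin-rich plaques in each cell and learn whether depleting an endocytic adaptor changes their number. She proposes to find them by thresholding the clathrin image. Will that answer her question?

Think about when such a design would let her down. If she were after large αVβ5 networks, day four on vitronectin would be too soon, and clathrin would reveal only a minor part of each network. She would then want fibrillar collagen I, with integrin and stonin1 as her markers. But listen to what she is counting. Her objects are small plaques, rich in clathrin by definition, and vitronectin supports them well at this stage. Her proposal is sound.

So she proceeds in the ordinary way. She removes the background, thresholds clathrin, and keeps the patches that overlap β5. She sets a size cutoff in advance to leave out most individual coated pits, remembering that light microscopy cannot separate tiny plaques from pits perfectly. Then she divides the plaque count by the area of the cell's footprint, so that a larger cell does not score higher merely for being large.

She applies identical settings to depleted and control cells and repeats the comparison in independent cultures. That tells her whether the adaptor affects plaque number.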